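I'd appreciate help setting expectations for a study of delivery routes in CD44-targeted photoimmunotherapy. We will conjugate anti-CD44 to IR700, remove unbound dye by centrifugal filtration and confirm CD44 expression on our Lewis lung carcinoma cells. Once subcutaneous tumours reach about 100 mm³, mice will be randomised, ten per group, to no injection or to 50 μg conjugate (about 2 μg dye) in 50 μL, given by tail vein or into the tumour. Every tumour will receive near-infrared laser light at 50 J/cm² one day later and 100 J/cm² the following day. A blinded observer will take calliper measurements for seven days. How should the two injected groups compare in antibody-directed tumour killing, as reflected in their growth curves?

Expect intratumoral injection to give more antibody-directed killing and the flatter growth curve. Tail-vein injection should give a smaller delay, with the light-only tumours growing fastest.

The main reason is delivery. A 100 mm³ tumour typically captures roughly a percent or two of an intravenous antibody dose, and CD44 on blood cells and normal tissues competes for it. Direct injection puts the whole 50 μg at the target. Even with leakage and uneven spread, considerably more conjugate should be bound to tumour cells when you illuminate.

Could that much local dye kill cells without antibody binding? It would have to remain in the tumour and damage cells efficiently from the surrounding fluid. However, IR700 is very hydrophilic, enters cells poorly on its own, and is far more damaging when an antibody holds it against the membrane. You are also removing free dye, injecting only about 1 nmol on the conjugate, and allowing a day for binding and for much of the excess to drain. Nonspecific phototoxicity is therefore unlikely to explain the difference between routes.

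The curves should begin separating within a few days of illumination, although early swelling may briefly inflate calliper readings. Lewis lung carcinoma grows quickly, and poorly reached margins can survive, so expect slowed growth or temporary shrinkage, with some regrowth possible by day seven even in the directly injected group.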